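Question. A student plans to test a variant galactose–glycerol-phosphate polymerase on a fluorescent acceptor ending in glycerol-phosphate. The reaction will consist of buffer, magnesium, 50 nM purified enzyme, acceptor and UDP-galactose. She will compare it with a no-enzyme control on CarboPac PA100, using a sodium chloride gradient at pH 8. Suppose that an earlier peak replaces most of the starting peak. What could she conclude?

Model answer. The assay identifies related molecules by retention alone, which misleads if successive modifications offset each other and return the product to the starting position. This enzyme family can do exactly that. Given both donors, it adds galactose, which hastens elution, and glycerol-phosphate, which slows it, leaving short chains almost on top of the acceptor. Those require high-percentage PAGE.

Here only the galactose donor is present. The enzyme must stop after one transfer, and nothing can reverse the resulting shift. Anion exchange is well suited to this measurement, and an earlier peak is the expected product.

She can conclude that the variant transfers galactose, and calculate conversion as the new peak's share of the two peak areas. Her conclusion concerns that single step, since polymerization was not tested.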